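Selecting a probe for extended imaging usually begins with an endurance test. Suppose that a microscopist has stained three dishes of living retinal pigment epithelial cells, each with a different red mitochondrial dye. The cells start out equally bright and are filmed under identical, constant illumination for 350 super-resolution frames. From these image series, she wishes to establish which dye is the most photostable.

The answer depends on where the remaining light comes from. As illumination injures mitochondria, certain dyes pass into the endoplasmic reticulum without ceasing to fluoresce. Total cellular brightness may therefore hold steady, or briefly climb, while the structures of interest fade. A dye that stays put can appear inferior by comparison.

Two curves are consequently required. One follows the entire cell. The other follows a mitochondrial mask, regenerated by automatic thresholding in every image and inspected to ensure that it retains faint mitochondria and rejects reticulum. For both, retention equals the current mean minus background, divided by the initial mean minus its background, using data that have not been rescaled. Dyes are ordered by how late the mitochondrial curve crosses 0.8 and how high it finishes. Because this segmentation is a working convention, the order should be checked at slightly different thresholds.

Two further properties receive their own scores. Off-target staining is the background-corrected ratio of surrounding cytoplasm to mitochondria. Swelling is expressed as the number of frames before mitochondrial width increases by 25%.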